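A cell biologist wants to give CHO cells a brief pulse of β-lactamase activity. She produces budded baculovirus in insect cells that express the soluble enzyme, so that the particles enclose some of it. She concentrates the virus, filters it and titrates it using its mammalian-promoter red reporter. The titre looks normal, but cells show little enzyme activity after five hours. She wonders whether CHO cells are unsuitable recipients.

Reporter signal arises from delivered genomes, whereas early enzyme activity comes from protein carried beneath the envelope.

**Does normal titre clear the stock of blame?** No. Filtering concentrated virus can greatly weaken protein delivery while sparing gene delivery.

**What should she change?** She should filter only the dilute supernatant, then concentrate and aliquot aseptically.

**How can she confirm the explanation?** Evidence beyond fluorescent cargo is lacking, so she should filter half a fresh concentrate and compare both halves at equal, non-saturating transducing doses. Less cellular enzyme activity with unchanged reporter indicates cargo loss.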